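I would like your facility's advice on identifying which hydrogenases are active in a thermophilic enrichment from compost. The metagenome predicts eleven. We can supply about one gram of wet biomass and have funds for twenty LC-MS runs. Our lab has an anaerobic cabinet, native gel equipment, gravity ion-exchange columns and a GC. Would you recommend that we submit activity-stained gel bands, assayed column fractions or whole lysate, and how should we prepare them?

We recommend mainly activity-stained bands, which link identity to activity with little material. Allow ten runs for bands, four for adjacent inactive slices, three for whole lysate and three for repeats.

Lyse half the biomass anaerobically, solubilize with 1% dodecyl maltoside, and run 50 to 100 µg per native lane. Stain with 0.5 mM benzyl viologen and 1 mM triphenyltetrazolium chloride near growth temperature under pure hydrogen, alongside a nitrogen control. The cabinet's few percent hydrogen may leave some active forms unstained, so seal the gel in a gas-tight vessel and flush it outside, venting away from ignition sources. Excise bands tightly with clean blades and send them frozen, with a gel photograph, 100 µg of lysate and the complete predicted metagenome proteins.

Check lysate activity first by GC, using dithionite-reduced methyl viologen. If it is active but the gels are blank, submit assayed column fractions from the remaining biomass instead. Fragile enzymes can die in gels, so a missing band does not establish inactivity.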